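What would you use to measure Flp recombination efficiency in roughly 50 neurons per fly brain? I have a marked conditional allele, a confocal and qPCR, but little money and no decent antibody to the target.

I would use the confocal and count cells, assuming your marker switches on or off with recombination. Fifty neurons are easy to score individually, whereas whole-brain qPCR would bury their signal among more than 100,000 other cells.

Label the whole population independently of Flp, ideally with a nuclear fluorescent protein in another colour under the same driver. Take stacks at about 1 µm steps through eight to ten brains, using native fluorescence if it is bright enough. In Fiji's Cell Counter, pick the cells in the population channel first, then score the marker. Report the recombined fraction per brain, treating each fly as one replicate.

Set your threshold using no-Flp siblings, and score at the age you will use for experiments. A second age several days later will show whether recombination or marker turnover is still catching up.

If the marker is a UAS reporter inside the gene, as in FlpStop, treat the count as a lower bound, since it may be silenced in cells that keep that gene off. If you see no labelling, try the allele with nSyb-GAL4 and UAS-Flp before calling it faulty.

The marker reports recombination rather than protein loss, and with two conditional copies a positive cell may have flipped only one, so put the allele over a null. If the marker does not change on recombination, or you need evidence of transcript loss, use HCR in situ against the deleted or downstream region. Save qPCR across the recombined junction for sorted cells or a simple check that flipping occurs.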